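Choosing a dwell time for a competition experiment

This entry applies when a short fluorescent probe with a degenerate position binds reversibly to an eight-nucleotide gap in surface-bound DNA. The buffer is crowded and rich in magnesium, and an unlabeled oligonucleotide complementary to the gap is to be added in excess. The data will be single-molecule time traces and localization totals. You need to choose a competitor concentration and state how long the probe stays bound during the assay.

Most people would first measure the dwell with probe alone and carry it over, assuming that competitor only occupies empty gaps. That can give too long a value. Under these conditions, matched competitor can markedly shorten measured dwells even without a designed toehold. The evidence is limited and results differ between labs, so test your own system.

1. Work in the actual assay buffer. Record probe alone, then titrate matched and single-mismatch competitors separately, including your working concentration. With 100 nM probe, expect binding to decline gradually over 100 to 600 nM matched competitor, and much less with the mismatch.

2. Fit the dwell distribution at every concentration. If it needs two exponentials, calculate τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), where a₁ and a₂ are the fractions of events in each component. Plot this mean against concentration, because that plot decides the model.

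3. Count localizations and measure event frequency separately. Localizations reflect frequency multiplied by dwell, so a lower count does not by itself show pure blocking.

4. Use shorter exposures to look for missed brief events. Finish without competitor to see whether sites have been lost.

5. To distinguish sequences, pick the concentration with the best contrast between matched and mismatched competitors. For 8-mers, use 100–200 nM probe and a threefold excess of competitor, retuning for longer or more degenerate probes. The match gives the fewest localizations.

The competitor may push bound probe off, or it may prevent quick returns that otherwise look like one long visit. The cause is unsettled, and the procedure is the same for both.

If dwells stay flat while binding falls, keep the blocking model over that range. If they fall, do not treat either the competed or the competitor-free value as the intrinsic lifetime, and use the dwell measured at your working concentration.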